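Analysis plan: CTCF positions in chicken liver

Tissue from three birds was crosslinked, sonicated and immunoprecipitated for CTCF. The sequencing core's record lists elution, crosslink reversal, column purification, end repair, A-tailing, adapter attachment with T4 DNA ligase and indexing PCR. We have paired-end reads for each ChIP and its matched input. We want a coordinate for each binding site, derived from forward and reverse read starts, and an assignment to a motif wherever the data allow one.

Calling sites from strand-specific 5′ ends becomes unreliable when libraries are made by on-bead Tn5 tagmentation, which puts ends from both strands on both sides of the protein and can favor longer fragments. The core's record shows that these adapters were ligated to purified, sonicated DNA. The read starts therefore mark breaks that bracket the crosslink, and we will use the standard strand-shift analysis on the existing libraries.

1. We will align the reads, remove duplicates and ambiguous alignments, and record insert sizes for each bird. Fragment length sets the resolution we can expect.

2. We will call enriched regions against the matched inputs and select strong regions with a single, isolated CTCF motif as a calibration set.

3. We will plot forward and reverse 5′ ends around those motifs in 200 bp and 2 kb windows, the latter to show the full tails. We expect a broad forward lobe on the left and a reverse lobe on the right, up to roughly one insert length apart.

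4. As routine quality control, we will subtract background and compute (forward ends left of the motif + reverse ends right of it)/(all ends in the window). A value near 1 indicates clean separation, and 0.5 indicates none.

5. We will estimate the lobe separation d for each library, shift forward ends right by d/2 and reverse ends left by d/2, and smooth the combined profile. Its summit will be the site coordinate.

6. We will set the assignment tolerance from summit-to-motif distances in the calibration set and from agreement among birds.

7. We will assign a motif when it is the only candidate within tolerance of a summit. Candidates closer together than the tolerance will be reported as unresolved.

The final table will give each coordinate, its enrichment, its replicate support and its motif assignment. We will not claim single-base precision.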